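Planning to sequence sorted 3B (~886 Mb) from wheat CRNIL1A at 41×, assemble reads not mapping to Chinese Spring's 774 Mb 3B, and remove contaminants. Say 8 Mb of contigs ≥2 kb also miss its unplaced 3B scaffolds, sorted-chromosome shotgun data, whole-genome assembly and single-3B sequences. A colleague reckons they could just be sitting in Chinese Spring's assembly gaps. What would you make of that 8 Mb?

Your colleague's idea would be strong if you had only compared against the pseudomolecule. Its 774 Mb is roughly 110 Mb short of the chromosome size you quote, which leaves ample room to hide 8 Mb. But your contigs also miss the unplaced scaffolds, sorted-chromosome shotgun data, whole-genome assembly and single-chromosome sequences. Those resources have different weaknesses, and a region that breaks an assembly usually still appears in shotgun data.

For gaps to explain the result, thousands of stretches, each at least 2 kb long, would have to escape all of them. The failures aren't fully independent, since repeats and extreme base composition trouble several methods, and amplification of sorted DNA is uneven. However, collapsed repeats would generally still give a match to another copy, and your contigs have already proved readable and assemblable in CRNIL1A. Shared dropout could account for a minority, but it is unlikely to account for most.

The other question is whether they all belong to 3B, because sorted fractions carry some other wheat chromosomes that contaminant screening won't remove. With a reasonably pure sort, those are spread across many chromosomes at far below 41× and should assemble poorly. Their sequence would also mostly match the Chinese Spring whole-genome assembly and be filtered out. Contig depth broadly in line with known 3B sequence would support the assignment.

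I would read the 8 Mb as mostly real CRNIL1A 3B sequence that is absent from Chinese Spring, or too diverged to align. At about 1% of the chromosome, that is entirely plausible for wheat, given its presence/absence variation and introgressions. It probably understates the total difference, since your filters discard short and repeat-rich variants. PCR in both lines would be worthwhile for any individual contig you intend to build on, but assembly gaps are an unlikely explanation for the bulk.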